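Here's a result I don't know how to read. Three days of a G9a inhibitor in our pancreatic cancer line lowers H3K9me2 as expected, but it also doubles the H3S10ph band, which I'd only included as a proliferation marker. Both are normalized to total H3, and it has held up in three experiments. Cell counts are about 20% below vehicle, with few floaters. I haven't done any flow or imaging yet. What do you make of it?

My best bet is that the antibody is seeing Ser10 better. Many H3S10ph antibodies are hindered by methylation on the neighboring K9, so removing H3K9me2 can strengthen the band with no change in phosphorylation. I wouldn't read it as increased proliferation.

There are three explanations worth separating, likeliest first:

1. The epitope has been unmasked. Much of the Ser10 phosphate can sit on K9me2 tails, though this may not hold in your line. Check the vendor's peptide data, then dot blot a dilution series (about 1 to 100 pmol) of S10ph and K9me2S10ph peptides, with unmodified and K9me2 peptides as negatives. If the antibody prefers S10ph alone, rerun your lysates with a clone that tolerates K9 methylation and with a peptide-validated H3K9me2S10ph antibody. Unmasking predicts a flat signal with the tolerant clone while the dual mark falls.

2. Cells are lingering in mitosis. A rise from 2% to 4% mitotic cells could double the band, and would fit lower counts with few floaters. If so, check that it's on target with a chemically distinct inhibitor, such as A-366 if you used a UNC compound, or with G9a knockdown.

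3. Interphase phosphorylation has really increased, through stress signaling or because unmethylated tails are better substrates. Blot for phospho-p38 and phospho-ERK, and see whether an hour or two of MSK inhibition removes the increase.

The quickest first step is to blot your existing lysates for H3S28ph, a mitotic mark well away from K9, and cyclin B1. If both are flat, mitotic accumulation is unlikely.

Then stain vehicle and treated cells with DAPI and your H3S10ph antibody, scoring at least 2,000 cells per condition and identifying mitoses by their chromosomes. Wash gently, because mitotic cells detach easily, and set the exposure so they don't saturate. Twice as many mitoses points to a delay, while the same number staining more brightly favors unmasking. Brighter interphase nuclei could be either unmasking or signaling, which the peptides and second clone should resolve.

If it stays ambiguous, flow with MPM-2 and a DNA dye gives you an independent mitotic index. For proliferation itself, switch to EdU (10 µM for an hour).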